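Ferret sera reportedly reduce infection by lentivirus pseudotyped with VSV-G, while sparing the same lentivirus carrying the retroviral envelope RdPro. Mouse sera reportedly inhibit neither. The usual approach is to treat VSV-G pseudovirus as a control that serum will not affect. If serum does inhibit it, normalizing to it as a spike-in standard inflates the apparent infectivity of your test virus and understates neutralization.

The cause is unproven. Ferret serum could have a nonspecific activity of its own, but sample preparation or the animals' infection history could also explain the difference. Do not count on heating sera for 1 hour at 56°C and treating them with receptor-destroying enzyme to prevent the problem, since it is unclear whether these steps spare, reduce or introduce the inhibition.

1. By default, confirm that your control virus is unaffected by your sera before normalizing to it. For mouse sera, VSV-G is a workable starting choice and is easier to produce. For ferret sera, start with RdPro, which is workable although its reported advantage is unproven. A workable recipe for sequencing-based assays is to spike in either standard so that it makes up about 1% of the viral DNA recovered without serum.

2. On one plate, titrate two or three of your sera, prepared as for the experiment, against your chosen control virus in duplicate. Start at the highest serum concentration you will use, and include no-serum wells. If you only have VSV-G, check it before making RdPro.

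3. If infectivity stays near the no-serum level throughout, keep that control. If it falls, repeat the check with the other envelope. Should both fall, check cell viability and normalize to neither.

This concern arises in work with sera from influenza-infected ferrets, and the reported exceptions are RdPro virus and mouse sera in work with protein-vaccinated animals. Other ferret sera, human sera and different preparations could behave either way, so repeat the check whenever the species, source or treatment changes. Keep VSV-G where its curve stays flat with your sera, and otherwise switch to an envelope whose curve does.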